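Dear colleague,

A cytometrist naturally assumes that macrophages staining brightest for the fat transporter CD36 take up most fat. Among chilled mouse abdominal cells, the dimmer subset proves hungrier when warmed, possibly because it brings hidden transporter to the surface.

Drug testers similarly expect more of the marker LC3 when cellular recycling accelerates. But recycling also consumes LC3, so an effective drug can lower it. Each has judged a moving process from a still picture.

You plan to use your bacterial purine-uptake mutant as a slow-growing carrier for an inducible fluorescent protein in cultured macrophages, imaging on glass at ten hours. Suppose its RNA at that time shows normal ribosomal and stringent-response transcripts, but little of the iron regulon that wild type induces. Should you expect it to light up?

Those normal transcripts are your still picture, although here the gap arises because sequencing gives proportions. They cannot show that synthesis continues. The missing iron response may mean that the mutant has stopped inducing anything, so it may well stay dark, and you could wrongly blame the construct.

Before proposing any purine-iron connection, confirm that an anhydrotetracycline reporter works in both strains in culture. Then give two-hour pulses of 300 ng/mL inside macrophages, at one hour and at ten, with vehicle controls and viable counts. Even wild type may yield only about one responder in ten. Against that benchmark, viable mutants that answer early and fall silent later are quiescent.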